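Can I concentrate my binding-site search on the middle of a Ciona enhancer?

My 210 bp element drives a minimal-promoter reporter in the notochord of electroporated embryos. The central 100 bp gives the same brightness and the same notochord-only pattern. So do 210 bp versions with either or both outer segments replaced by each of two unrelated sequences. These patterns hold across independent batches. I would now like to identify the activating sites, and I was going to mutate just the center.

Yes, concentrate on the center. The time to hesitate is when trimming is the only evidence against a role for the flanks, especially if the trimmed piece is dimmer or labels extra tissues. Removing DNA and replacing it create different spacing and junctions, so a fragment that is active by itself can be silent in a full-length element with altered ends.

Your 210 bp replacement constructs have already answered that question. The outer segments can be removed or rewritten without changing strength or specificity, and the outcome does not depend on which filler you use. Further flank controls would add little.

Make an ordinary scan of short, length-preserving substitutions across the central 100 bp. Electroporate each alongside the unmutated construct, include a marker for uptake, and score notochord and other tissues separately. Follow up blocks that change expression with point mutations in candidate sites, and confirm the key ones in the 210 bp element as usual. You can report that the outer segments are dispensable for notochord expression in this reporter assay.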